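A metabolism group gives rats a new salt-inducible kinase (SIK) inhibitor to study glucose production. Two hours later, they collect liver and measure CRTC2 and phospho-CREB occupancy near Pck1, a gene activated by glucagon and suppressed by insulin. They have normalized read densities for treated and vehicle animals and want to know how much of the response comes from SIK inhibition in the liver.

Occupancy in a living animal reflects both a drug's local action and any hormone changes it causes.

**Why is the treated-to-vehicle ratio insufficient?** A downstream inhibitor can raise the upstream hormone and produce a hormone-sized response. In mice, YKL-05-099 can elevate parathyroid hormone and kidney enhancer phospho-CREB, whereas SK-124 can recruit CRTC2 without either increase. Findings differ among laboratories, so whether anything similar happens with rat glucagon must be checked.

**What should the group add first?** They should measure glucagon and insulin from 30 minutes to 24 hours, including the two-hour harvest. They also need a structurally unrelated inhibitor that leaves glucagon unchanged, alongside matched vehicles and glucagon itself, with each treatment timed separately.

**Suppose both inhibitors recruit CRTC2, but only glucagon and a glucagon-raising inhibitor increase phospho-CREB. What follows?** CRTC2 recruitment is probably on-target and shows that both drugs engaged SIKs. The phospho-CREB increase is probably hormonal. Differences in potency or off-target activity remain possible, so they should block the glucagon receptor and check that the phospho-CREB increase disappears while CRTC2 recruitment persists.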